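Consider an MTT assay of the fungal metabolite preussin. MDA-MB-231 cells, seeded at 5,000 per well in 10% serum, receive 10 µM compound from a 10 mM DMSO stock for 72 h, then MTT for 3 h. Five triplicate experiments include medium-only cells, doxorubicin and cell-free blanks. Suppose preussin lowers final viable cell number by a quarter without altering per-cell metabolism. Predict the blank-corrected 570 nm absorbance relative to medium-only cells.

Let's follow a cell through the plate. It attaches in 10% serum, starts dividing, and then receives preussin diluted a thousandfold from stock. That means it also sits in 0.1% DMSO for three days, which our medium-only cells never see. Could we be crediting the drug with a solvent effect? MDA-MB-231 cells generally tolerate that level well, with clear inhibition usually needing several times more. We might see a few percent at most, far short of a quarter. A matched vehicle well is worth adding, but it shouldn't change our prediction.

Next, does our cell become crowded or hungry before we measure it? With a doubling time of roughly 30 to 40 hours, 5,000 cells become something like 20,000 to 40,000. In a standard 96-well plate, the controls may be approaching confluence. If they reduced less MTT per cell, the gap would narrow, but this is an ordinary density for the assay, and I'd expect only slight compression.

During the last three hours, our cell is still warm and fed, and it reduces MTT to formazan. We have stipulated that its metabolism is unchanged, so each treated cell contributes as much as a control cell. Once we dissolve the crystals and subtract the blank, absorbance should follow viable cell number.

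We therefore predict about 75% of the medium-only absorbance. A corrected control reading of 0.80, for example, would give about 0.60 with preussin.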